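At a glance, a routinely fixed sea urchin embryo suggests that the signalling protein Ephrin stays on cell bodies. Most of it actually occupies thin projections that the fixative fails to keep. What remains stains well enough to be believed.

Similarly, X-ray patterns from muscle embedded in one resin suggest tightly spaced filaments and no collagen. Processing has narrowed the spacing and, by an unknown route, erased the collagen signal. Repeating either preparation merely repeats its error.

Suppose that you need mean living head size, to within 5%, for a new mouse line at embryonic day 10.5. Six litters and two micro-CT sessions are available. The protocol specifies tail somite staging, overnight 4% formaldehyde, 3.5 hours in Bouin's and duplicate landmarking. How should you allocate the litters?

All six would share one preparation, so replication would tighten the estimate without exposing bias. Landmark distances, like the filament spacings, could all read short. Bouin's can shrink these heads by 26–27% linearly, exceeding a generic 10–20% allowance. Agreement between laboratories is incomplete, so spend the first session checking.

1. Divide two litters between this protocol and overnight 4% formaldehyde with 5% glutaraldehyde. Such mixtures typically lose 2–8%.
2. Photograph every embryo submerged and identically positioned: fresh, fixed and after scanning.
3. Calculate the size fraction retained. Assess shape independently, since it can deteriorate in air despite good size retention.
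4. Process the remaining litters by one method and divide by its fraction, provisionally 0.735 for Bouin's. Report the measurement, factor and estimate together.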